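Under a super-resolution microscope, a scarce membrane protein looks like a sprinkling of faint dots. Chance detection probably drags down its correlation with a membrane marker. A cell with more of the protein can therefore score as having better overlap, even when the distribution is unchanged.

In dopamine transporter imaging, brains are resized to a template, and a fixed number of the brightest voxels is averaged. Small heads end up with an oversized target region, so only its brightest core is counted and binding reads high. Each score rewards something it was never intended to measure.

**Exercise**

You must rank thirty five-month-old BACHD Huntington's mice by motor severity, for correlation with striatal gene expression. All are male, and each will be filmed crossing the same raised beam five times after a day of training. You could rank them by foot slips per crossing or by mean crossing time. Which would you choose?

**Solution**

Crossing time has contributors besides coordination, and individuals well supplied with those will be misranked. It matches the overlap and binding scores, while haste or weak braking may match abundance and head size. These behavioural explanations are untested, but they could put badly affected mice at the healthy end of your list. Unlike head size, they have no correction formula, so control must be observed directly.

Choose slips. BACHD mice can cross sooner than wild-types while stumbling more, so speed cannot be assumed to indicate mild disease. Since published results conflict, first compare a few mutants with wild-types on your beam. Then plot each animal's time against its slips, and check the slip ranking against rotarod performance before collecting tissue.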